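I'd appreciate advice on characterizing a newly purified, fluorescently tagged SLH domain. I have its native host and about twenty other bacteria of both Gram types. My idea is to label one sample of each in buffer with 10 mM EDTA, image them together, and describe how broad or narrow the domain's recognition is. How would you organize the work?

Using EDTA across the board is a common way to even out wall access, but it can make a range look narrower than it is. At 10 mM, it prevents the LysBT1 SLH domain from labeling E. coli BL21(DE3) and Geobacillus stearothermophilus, both of which label untreated. Your domain may or may not share that trait, so build the comparison in.

Take two aliquots of every washed, exponential-phase culture, and add 10 mM EDTA to just one. Give both 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C. Wash twice, then image intact cells with matched exposures, using free tag and the host as controls.

Call labeling confined to untreated cells EDTA-sensitive, and the reverse treatment-dependent. Two bright aliquots also count as binding, while two dark ones beside a bright host mean none is detectable.

Sensitivity could reflect a lost ligand or a need for cations, possibly a nonspecific one, and this assay won't settle which. Run all twenty both ways, and describe the range from the combined results.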